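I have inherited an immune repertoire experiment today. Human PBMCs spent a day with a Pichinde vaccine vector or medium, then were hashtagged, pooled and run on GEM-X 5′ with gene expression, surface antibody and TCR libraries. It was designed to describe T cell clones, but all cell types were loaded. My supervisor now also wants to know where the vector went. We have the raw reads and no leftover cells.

I should realign the gene expression reads with NP, GP, L, Z and transgene coding sequences added to the human reference as genes. Repeating the experiment with custom primers would be premature, because ordinary oligo-dT picks up Pichinde RNA despite its missing poly(A) tail. After demultiplexing, I'll tally cells with any vector gene by type, anticipating something like a third of monocytes if the multiplicity was near one. Pooling lets ambient RNA reach even mock cells, so I'll check those, lymphocytes and empty droplets, and tighten the cutoff if needed.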